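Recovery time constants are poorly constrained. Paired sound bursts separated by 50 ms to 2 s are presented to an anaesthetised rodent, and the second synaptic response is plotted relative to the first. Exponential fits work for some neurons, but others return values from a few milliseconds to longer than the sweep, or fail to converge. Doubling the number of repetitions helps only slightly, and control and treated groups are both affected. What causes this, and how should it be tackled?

Most likely, the failing neurons depress too little to define a recovery curve. If the ratio starts at 0.95 with a few percent scatter, almost any time constant fits, and doubling repetitions cuts the error by only about 30%. Plot each neuron's raw ratios with error bars against log interval, and look for these patterns:

1. A flat curve near 1 means little sound-evoked depression, which is common in vivo. Fast spontaneous firing may have depressed the synapse already, so plot depression against spontaneous rate and compare groups at similar rates. At the mouse calyx of Held, cells below about 20 Hz are the most informative, and young adult C57BL/6J mice are worth piloting if you use faster-firing 129 × B6 hybrids. Try longer or more effective conditioning bursts, and add 5 to 30 ms gaps in case recovery is over by 50 ms.
2. A curve still rising at 2 s means the plateau is missing. Add 4 and 8 s gaps, and leave 15 to 20 s between pairs.
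3. An overshoot or two phases suggests facilitation or multiple recovery processes. Fit these at group level.
4. A drifting first response suggests carryover or changing anaesthesia. Lengthen the rest and randomise interval order.

For existing data, fix the plateau at 1 where justified and fit a nonlinear mixed model, with neurons nested within animals. Report individual time constants only where depression exceeds about three standard errors, and give the fraction excluded in each group, since treatment could affect who qualifies.

If fits remain unstable, compare initial depression and ratios at fixed intervals across all neurons. Sound-evoked recovery also includes cochlear adaptation, so calling it synaptic requires measuring or controlling presynaptic firing.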